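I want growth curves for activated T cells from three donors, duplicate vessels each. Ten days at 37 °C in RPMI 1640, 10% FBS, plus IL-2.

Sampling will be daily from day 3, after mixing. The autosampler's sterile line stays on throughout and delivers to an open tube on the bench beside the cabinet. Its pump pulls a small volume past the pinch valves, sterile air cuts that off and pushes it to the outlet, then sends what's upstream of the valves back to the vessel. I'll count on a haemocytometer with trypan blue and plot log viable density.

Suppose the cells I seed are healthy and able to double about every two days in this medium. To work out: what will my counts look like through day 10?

If these curves failed despite healthy starting cells and agreeing duplicates, one unseen step could be bacteria entering from the open outlet. They would have to reach liquid that returns to the vessel. Here, however, liquid beyond the valves is driven outwards by sterile air, and only liquid upstream is returned. Between samples, bacteria would need to cross air-cleared tubing and a closed pinch valve. A residual film makes that conceivable, but it is unlikely over a week of daily outward flushing. Clearing the line also prevents stale cells from dominating the next sample.

A second possibility is that all vessels run short of nutrients or IL-2 together, which duplicates would not reveal. Doubling every two days gives about 32-fold expansion by day 10. From 50,000 cells/mL, that is a manageable 1.6 million/mL. From 250,000/mL, the culture would reach roughly 2 million/mL by day 6 and probably slow thereafter without feeding. Such a bend would be real culture behaviour, correctly reported by the counts.

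The likeliest result is an uncontaminated growth curve, with log10 viable density rising by about 0.15 per day: roughly three times the seeded density on day 3, eight times on day 6 and up to 32 times on day 10. Donors will differ somewhat, and the curve will flatten, possibly with falling viability, if density reaches a few million per mL or IL-2 runs out. The sampling arrangement should not distort it.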